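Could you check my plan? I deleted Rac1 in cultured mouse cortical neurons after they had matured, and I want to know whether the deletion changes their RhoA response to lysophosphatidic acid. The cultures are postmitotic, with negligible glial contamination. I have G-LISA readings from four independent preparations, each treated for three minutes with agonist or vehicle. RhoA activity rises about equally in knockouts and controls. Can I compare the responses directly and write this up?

Yes, compare them directly. A bulk RhoA assay can mislead when cells are cycling and a mutant has trouble dividing. A difference confined to G2 is then diluted by cells in other phases, and synchronized fractions are needed to reveal it. Your neurons are postmitotic, so there is no mixture of phases to separate, and your existing design suits the question.

First confirm that Rac1 protein was lost, that protein input was equal, and that the readings fall within the linear range of the assay. Subtract the buffer blank and average the technical replicates. Blot matched lysates for total RhoA to check that its abundance is similar between genotypes.

For each preparation, calculate the response in each genotype as the agonist signal minus the vehicle signal. Compare those responses, treating the four preparations as your replicates and pairing the genotypes if they came from the same preparation. Report the difference with its confidence interval. If that interval is narrow and includes zero, conclude that Rac1 deletion has little or no effect on this response at three minutes.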